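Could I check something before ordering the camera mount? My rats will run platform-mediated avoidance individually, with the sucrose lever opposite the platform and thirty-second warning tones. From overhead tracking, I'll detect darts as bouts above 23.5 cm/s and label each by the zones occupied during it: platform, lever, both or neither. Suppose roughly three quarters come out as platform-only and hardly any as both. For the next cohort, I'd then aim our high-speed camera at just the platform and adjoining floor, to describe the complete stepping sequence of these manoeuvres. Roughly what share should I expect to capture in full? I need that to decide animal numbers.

The tempting estimate is three quarters, but that assumes a platform-only label means the whole manoeuvre happened near the platform. The label only covers frames above 23.5 cm/s, whereas a complete stepping sequence includes the turn, push-off, acceleration and braking. So which movements would earn that label?

A short hop from the adjoining floor would, and the camera would catch it. Tracking jumps at the platform edge could too, although those should be brief and easy to recognise on the overhead video. But I can also picture a rat pressing for sucrose, hearing the tone, turning and leaving the lever zone while still below threshold. It speeds up across the floor and reaches the platform before slowing. That is a full crossing, yet it scores as platform-only, and its first steps would fall outside the tight view.

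Does the scarcity of darts labelled both rule this out? No, because that label requires the rat to be fast in each zone within one unbroken bout. An animal starting from rest at the lever could rarely satisfy that, even if it crossed on every trial. And since the task draws rats to the side opposite the platform, I think distant starts are likely to be common, though the labels cannot tell me how common.

The existing tracks can. I would extend each dart backwards and forwards to where the rat was nearly stationary, then count the share of these whole movements that keep the entire body inside the proposed field. Complete captures per rat, with their variation between rats, would then set animal numbers.

I would therefore not budget on three quarters. I expect a lower share, possibly a small minority, but no defensible figure follows from these labels. Hold the mount order until that recount, and plan to cover the whole lever-to-platform path unless it shows that most movements really start nearby.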